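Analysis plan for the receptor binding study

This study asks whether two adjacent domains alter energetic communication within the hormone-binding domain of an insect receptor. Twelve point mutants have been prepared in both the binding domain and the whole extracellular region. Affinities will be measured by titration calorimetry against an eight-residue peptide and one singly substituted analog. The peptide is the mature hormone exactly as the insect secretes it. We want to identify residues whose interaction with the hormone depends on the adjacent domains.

The standard analysis compares coupling maps from the two constructs using one peptide, and it can overstate the neighbors' role when that peptide is a labeled fragment of something larger. Distal couplings may then disappear once native sequence is restored, despite similar affinity. Here, the eight residues are the entire natural ligand, and calorimetry requires no dye. There is no missing sequence to restore, so we will use the standard analysis without an extended peptide.

For each site and construct, we will calculate RT ln[(Kp × Kl)/(Kw × Kpl)]. The terms are dissociation constants for mutant receptor with hormone (p), wild-type receptor with analog (l), the unmodified pair (w), and mutant receptor with analog (pl). A negative result will signify a greater than additive loss of binding.

We will subtract the binding domain's coupling from that of the extracellular region, propagate the uncertainties, and repeat several complete cycles. Reproducible differences clearly exceeding their errors will be reported as effects of the adjacent domains in the hormone complex.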